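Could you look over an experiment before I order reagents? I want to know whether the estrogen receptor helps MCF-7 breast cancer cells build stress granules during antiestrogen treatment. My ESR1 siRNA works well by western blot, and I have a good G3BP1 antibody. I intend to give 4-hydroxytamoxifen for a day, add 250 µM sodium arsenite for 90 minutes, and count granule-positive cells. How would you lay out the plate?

Build the plate around an arsenite dose that produces granules only when the antiestrogen is present, and fix earlier. Inhibiting a hormone pathway can lower the threshold for assembly, and the receptor's contribution shows under that mild combined stress. At 250 µM, general stress will probably override it.

First give control-siRNA cells antagonist or vehicle for 24 hours, followed by 0, 10, 20, 50 or 100 µM arsenite for 60 minutes. Take the lowest dose that gives clear granules in combination while each agent alone stays at background.

Then compare ESR1 and control siRNA under that combination, fixing at 30, 60 and 75 minutes. An early deficit that closes means delayed assembly, which your 90-minute endpoint could miss entirely. Keep high-dose wells only to show that both groups can make granules, and check that G3BP1 and other granule proteins are unchanged.

Estrogen receptor knockdown can cause such a delay, but these numbers come from androgen receptor work in one prostate line. Adjust them to your controls and confirm with a second siRNA.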